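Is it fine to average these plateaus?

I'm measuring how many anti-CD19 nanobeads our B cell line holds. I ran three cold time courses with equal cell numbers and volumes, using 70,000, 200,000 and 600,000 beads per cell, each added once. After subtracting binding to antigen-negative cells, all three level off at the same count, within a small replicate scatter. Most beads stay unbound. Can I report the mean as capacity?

Yes. A single incubation can understate capacity when the suspension runs short of good binders, which may be a small fraction of the beads. The warning sign is a plateau that rises with dose, and you would then repeat the incubation with new beads until the count held steady.

Your plateau stays put across a nearly ninefold dose range. If usable beads were limiting, supplying that many more would have raised it. Fit each corrected curve to b(t) = A(1 − exp(−kt)), average the A values, and report the uncertainty and labelling conditions.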